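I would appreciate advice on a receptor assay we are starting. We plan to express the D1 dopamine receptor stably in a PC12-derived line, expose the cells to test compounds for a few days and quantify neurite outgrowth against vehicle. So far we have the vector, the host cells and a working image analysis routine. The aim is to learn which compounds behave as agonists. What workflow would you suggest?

I recommend culturing with an antagonist, then removing it and assaying under reserpine. Your host makes dopamine, which appears to activate the introduced receptor. In standard medium, expect considerable outgrowth with vehicle alone, even in a fully selected line, and a smaller window for detecting agonists.

Begin 10 µM haloperidol when you introduce the vector, and continue it through plating. On the following day, remove it with thorough washes so that it cannot compete with your compounds. Move straight into 10 µM reserpine and maintain it in treated and control wells alike. This is essential, since an unblocked receptor would again be exposed to the cells' dopamine unless the stores are depleted.

Read neurite length per cell 48–72 hours after dosing, and deduct the value for reserpine with vehicle from that for reserpine with compound. Run 10 µM SKF81297 alongside, because renewed growth shows that a quiet baseline is not just toxicity.

Support for these conditions is limited to one line at single doses, so measure your own background and optimize the washes first.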